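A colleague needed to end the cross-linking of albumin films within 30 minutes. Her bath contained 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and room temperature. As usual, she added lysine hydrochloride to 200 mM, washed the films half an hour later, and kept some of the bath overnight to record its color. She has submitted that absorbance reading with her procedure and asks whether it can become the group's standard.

The overnight reading cannot show how far quenching had progressed when the films came out. High doses can converge on one final color at quite different speeds. Her dose also adds 200 mM chloride, and the salt may make it slower than a much smaller one.

Before approval, she should run replicate clear baths with 20, 50, 100, 150 and 200 mM lysine hydrochloride, holding the pH at 7.0. Another bath should combine 50 mM with 150 mM NaCl. A lag there relative to plain 50 mM would implicate salt, though not chloride specifically.

She should record blank-corrected absorbance at 437 nm at five-minute intervals through 30 minutes, then after one and 24 hours. Apparent conversion is A(t)/A∞, using the high doses' common final absorbance for every curve. The leader at 30 minutes is her candidate.

It may lie near 50 mM, although support for that figure is limited. Since color only indirectly reflects capture, she should verify it by measuring leftover aldehyde and checking that washed films hold their stiffness.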